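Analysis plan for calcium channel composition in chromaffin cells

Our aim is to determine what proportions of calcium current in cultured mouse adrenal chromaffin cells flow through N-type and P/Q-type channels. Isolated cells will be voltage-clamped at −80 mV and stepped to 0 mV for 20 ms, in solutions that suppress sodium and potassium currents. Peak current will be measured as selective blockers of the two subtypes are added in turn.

Currents through separate channel populations add together, so at a fixed voltage, selectively removing one population removes just its part of the total. Our analysis rests on that property.

The reasoning can break down when a cell fires its own spike, because a blocker may then alter the voltage that the remaining channels experience. In the proximal apical dendrites of mouse layer-5 pyramidal neurons, N-type block produces a wider spike and a larger calcium signal. That outcome is not shared by all labs and tissues, and spike-driven experiments have to check for it on site. Here, the amplifier imposes an identical step before and after each drug, so standard subtraction applies.

1. We will accept cells with a stable seal, low and steady series resistance, and smoothly activating currents. Leak and capacitive components will be removed with a P/4 protocol.
2. Steps will be delivered every 20 seconds. Once the response is steady, the mean peak of five sweeps will define the baseline current, I0.
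3. The first blocker will be applied at a saturating concentration within its selective range. When inhibition has settled, five more sweeps will define I1.
4. The second blocker will be added with the first still present, giving I2 in the same way. Drug order will alternate between cells.
5. Cells receiving only vehicle will follow the same schedule. If they show appreciable rundown, I1 and I2 will each be divided by the fraction of current remaining in those controls at the matching time.
6. The first subtype's share will be (I0 − I1) / I0, and the second's will be (I1 − I2) / I0. The remainder, I2 / I0, will be assigned collectively to other calcium channels.
7. Shares will be calculated within each cell and summarized by culture, with confidence intervals.

We will report these values directly as the N-type and P/Q-type shares of peak calcium current at 0 mV.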